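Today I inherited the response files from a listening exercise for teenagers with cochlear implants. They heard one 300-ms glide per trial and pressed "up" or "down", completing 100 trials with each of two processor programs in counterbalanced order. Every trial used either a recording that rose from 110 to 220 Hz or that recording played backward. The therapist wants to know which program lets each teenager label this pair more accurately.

Both recordings cover one fixed range on every trial. I would worry if the range were roved or grew with sweep rate, because listeners tend to call higher sounds "up", giving a bias that changes between stimuli. Here overall height never varies, so the ordinary analysis will do.

For each program I will compute d′ = z(hits) − z(false alarms), taking inverse normals of the proportions of "up" answers to rises and falls. I will report the difference with a confidence interval, as a result about labeling this particular pair.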